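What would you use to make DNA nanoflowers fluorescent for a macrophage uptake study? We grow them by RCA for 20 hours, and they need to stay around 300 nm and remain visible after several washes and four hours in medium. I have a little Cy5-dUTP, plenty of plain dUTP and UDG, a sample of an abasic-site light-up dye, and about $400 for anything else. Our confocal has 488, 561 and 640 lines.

I'd use your Cy5-dUTP with the 640 line. It's covalently incorporated, so it survives washing, and macrophage autofluorescence is low there. Skip UDG and the abasic dye, since excision could weaken the particles.

1. Pilot small reactions with 0, 5 and 20 µM Cy5-dUTP alongside your normal dNTPs.
2. Wash by centrifugation until the supernatant stops fluorescing.
3. Check size by SEM or DLS (Cy5 can interfere with red DLS lasers), shortening growth if they're oversized.
4. Incubate for four hours in complete medium, then pellet and check for released fluorescence.

If the Cy5-dUTP won't stretch, spend the money on a complementary Alexa Fluor 647 oligo and hybridize it after growth. Include a 4 °C control and a green membrane stain to distinguish uptake from surface binding.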